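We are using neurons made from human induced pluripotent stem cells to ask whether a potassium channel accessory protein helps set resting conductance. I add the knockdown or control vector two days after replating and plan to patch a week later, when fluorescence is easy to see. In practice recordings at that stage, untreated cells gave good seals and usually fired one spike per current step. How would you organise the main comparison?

That single spike suggests your neurons may still be electrically immature. If the conductance you are studying develops later, an effective knockdown will show little now, however carefully you match controls or normalise to capacitance.

Mouse cerebellar granule cultures illustrate the risk: they settle at about two weeks, and DPP6 knockdown appears much stronger then than at days 8–10. That evidence is qualitative and does not separate maturation from longer hairpin exposure. Human neurons may take much longer, so find your own window.

Pilot both groups at several ages, extending over weeks if necessary. Without sodium channel blockers, look for sustained repetitive firing in controls, together with resting potential and input resistance that have stopped trending. Fix the recording window on that plateau before the main experiment, and arrange feeding and spare coverslips to reach it.

Within the window, interleave the groups and measure G = ΔI/ΔV with small steps near rest. Also record capacitance, resting potential and threshold current. If you need more cells, add differentiations and keep the window fixed.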